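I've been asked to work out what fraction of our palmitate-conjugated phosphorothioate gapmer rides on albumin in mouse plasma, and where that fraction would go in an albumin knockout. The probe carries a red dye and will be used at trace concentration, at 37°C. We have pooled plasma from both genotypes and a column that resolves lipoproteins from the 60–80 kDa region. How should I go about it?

Integrating the albumin-sized peak would be easy, but I'd be identifying something in a crowded mixture by one coordinate. Whatever else shares that coordinate gets added to the expected component's account. Tobacco relatives engineered to make taxadiene show this: a booster enzyme raises a native compound that leaves the gas chromatograph almost with the product, and yield seems to climb.

My dye reports the oligonucleotide whichever protein holds it. I could therefore overcredit albumin, and then predict a wholesale move to lipoproteins that never comes.

An albumin-sized peak doesn't prove albumin binding. Such a conjugate can remain at 60–80 kDa in knockout plasma, though evidence is sparse. Histidine-rich glycoprotein may be responsible, being scarce but binding tightly even without palmitate.

I'll measure Kd by fluorescence polarization with 2 nM probe, conjugated and unconjugated, for that protein, transferrin, albumin, HDL and LDL. Each gets a weight, w = concentration/Kd, and a share of roughly w/(1 + Σw). For the knockout I'll delete albumin and use measured concentrations, since most other proteins roughly double. Then I'll run both plasmas, and test the leading carriers by selective depletion and add-back.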